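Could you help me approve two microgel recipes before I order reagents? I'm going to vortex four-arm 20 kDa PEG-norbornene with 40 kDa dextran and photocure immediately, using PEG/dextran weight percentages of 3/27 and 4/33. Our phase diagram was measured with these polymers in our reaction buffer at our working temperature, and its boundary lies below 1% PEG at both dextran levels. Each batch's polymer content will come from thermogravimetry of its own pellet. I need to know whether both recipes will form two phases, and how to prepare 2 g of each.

Both will form two phases, and reading your diagram in the ordinary way is the right basis for saying so.

A phase diagram misleads people in this process when they use a PEG-rich endpoint to predict the polymer content of the packed pellet, which follows overall PEG instead. Your contents will be measured on the pellets themselves. You are asking the diagram only whether the mixtures separate, and that is what it records.

1. Plot both recipes in weight percent. At 27% and 33% dextran, your boundary is below 1% PEG, so the points at 3% and 4% lie comfortably on the two-phase side.

2. For the first 2 g batch, weigh 60 mg of PEG-norbornene and 540 mg of dextran. For the second, weigh 80 mg and 660 mg. If you work from stock solutions, count their solvent toward the final mass.

3. Add your cross-linker and initiator. Dithiol peptide at a thiol:norbornene ratio of 0.75 and LAP at a final 5 mM are suitable. Bring each tube to 2.00 g with buffer.

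4. Once the polymers have dissolved, vortex at top speed for 1–2 minutes. Cure immediately as you intended, using 365 nm light at 50 mW/cm² for 180 seconds.

5. Wash out the dextran and let the particles swell in deionized water until the next day. Centrifuge for an hour at 20,000 rcf, allow a night for recovery, and pour off the liquid.

6. Run your planned thermogravimetry. Report the mass lost over roughly 350–425 °C as a percentage of the wet sample, and label each batch with its own value.

One round of both recipes takes 140 mg of PEG-norbornene and 1.20 g of dextran. Place the order and make them as written.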